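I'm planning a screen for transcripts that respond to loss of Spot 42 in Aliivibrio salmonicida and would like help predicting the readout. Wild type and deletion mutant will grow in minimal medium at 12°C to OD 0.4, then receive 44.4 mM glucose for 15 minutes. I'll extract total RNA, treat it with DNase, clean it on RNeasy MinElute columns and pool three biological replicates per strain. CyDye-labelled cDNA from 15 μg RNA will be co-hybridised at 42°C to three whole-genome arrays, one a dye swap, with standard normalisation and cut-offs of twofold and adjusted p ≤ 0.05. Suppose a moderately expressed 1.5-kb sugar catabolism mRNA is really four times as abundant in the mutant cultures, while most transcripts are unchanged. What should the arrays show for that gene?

Your arrays will compare this transcript's share of the RNA in each strain, so the question is whether anything in the preparation treats the strains differently. The RNeasy cleanup is worth considering because the standard protocol loses much of the RNA below about 200 nucleotides. That could make small RNAs, including Spot 42 itself, unreliable on the array. A 1.5-kb mRNA is well above that limit and should be recovered similarly from both strains, so any ordinary loss cancels in the ratio.

Labelling and hybridisation could also distort the comparison. However, the same sequence competes for the same probe in both channels, and with most transcripts unchanged, normalisation has a sound baseline. Residual dye bias is usually a few tenths of a log2 unit, and your swap helps to expose and reduce it. Background and cross-hybridisation tend to compress ratios, but you would need to lose a full log2 unit to fall below your cut-off. That would take uncorrected background about twice the true wild-type signal, which is unlikely for a moderately expressed gene with a decent probe.

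Pooling affects what the p value means. The three arrays measure the same two pools, so they capture technical variation and cannot show how consistent the individual cultures were. That limits the claims you can make for new hits, but it won't erase a real fourfold difference.

You should see the gene clearly higher in the mutant, at roughly three- to fourfold, or a log2 mutant-to-wild-type ratio of about 1.5–2. The raw colour ratio should reverse on the dye swap, with all three arrays agreeing once oriented. It should clear the twofold threshold and, with reasonably consistent arrays and the usual moderated test, the adjusted p cut-off too. Keep some unpooled RNA for RT-qPCR confirmation of the hits.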